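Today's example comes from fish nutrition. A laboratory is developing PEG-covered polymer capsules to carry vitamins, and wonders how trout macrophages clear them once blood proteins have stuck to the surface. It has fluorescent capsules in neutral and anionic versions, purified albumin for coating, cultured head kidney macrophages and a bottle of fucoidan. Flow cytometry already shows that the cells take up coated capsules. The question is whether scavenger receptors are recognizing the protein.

Most of us would add fucoidan to the cells, offer coated capsules, and look for a drop. That works if blocking is all fucoidan does. In serum-free mouse RAW 264.7 macrophages, however, a saturating dose can drive up uptake of polymersomes carrying no protein. Such a gain could cancel the drop you are looking for. Its cause is unknown, and the evidence covers one cell line and one polymer family, so for trout you must find out yourself.

The essential move is to give each capsule type four conditions: bare with vehicle, bare with fucoidan, coated with vehicle, and coated with fucoidan. Wash the cells and leave out serum, or your bare capsules will acquire a coat. Titrate fucoidan on both forms, because inhibition may emerge only at saturation. At your chosen dose, check viability and, where reagents permit, surface receptor levels.

Now take each fish as a biological replicate. Subtract the fluorescence of matching cells without capsules, and compute R, the median with fucoidan divided by the median with vehicle. Ask whether coating changes R by testing the interaction of coating and fucoidan on log fluorescence. You may quote R(coated)/R(bare), but it presumes that both forms are enhanced equally, so don't convert it into a percentage of receptor-mediated uptake.

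Suppose bare uptake goes up. If coated uptake goes down, you have support for protein recognition. If it holds steady, blockade may be masked. If it goes up just as much, you have no evidence of recognition. Should bare uptake stay unchanged, the simple reading becomes reasonable.

Finally, examine the adsorbed albumin by circular dichroism, since polarity won't reliably predict unfolding. Measure zeta potential, since protein can help anionic capsules enter by shielding their charge. And before naming a particular receptor, confirm it by knockdown or a blocking antibody validated for trout.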